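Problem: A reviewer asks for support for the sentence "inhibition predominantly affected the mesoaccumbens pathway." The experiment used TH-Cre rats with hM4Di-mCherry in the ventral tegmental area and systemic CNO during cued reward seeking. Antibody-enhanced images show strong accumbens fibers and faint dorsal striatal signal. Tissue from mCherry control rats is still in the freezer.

Cause: The images locate receptor. The fusion can leave axons undetectable despite amplification and good cell-body expression, yet CNO acting at the soma can still reduce their output. Faint dorsal signal therefore cannot justify "predominantly."

Remedy: Map projections in the unfused mCherry controls. First confirm comparable serotype, promoter, titer, volume, coordinates and expression time. Check that similar cell bodies are labeled, including any in the substantia nigra. Then stain and image matched striatal sections identically. Matching maps support preferential targeting. If the control label extends further, describe that wider territory as potentially inhibited. Evidence for this mismatch is only qualitative, so no correction factor can replace your own comparison.

If the controls are unsuitable, report receptor location and state that inhibition may have included dorsal projections.

For stronger claims: Measure dorsal dopamine release with and without CNO before calling that region spared. To assign the behavior to accumbens-projecting cells, retest with retrograde Cre-dependent Flp in the accumbens and Flp-dependent hM4Di in the midbrain. Their collaterals will still be exposed.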